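Dear student,

You might think that ATP synthase explains the whole ATP surge in starved, acid-treated Zymomonas bacteria, since deleting its catalytic part abolishes the surge. Yet that mutant also makes ATP poorly by other routes, while deleting the enzyme's proton channel leaves some response. Nobody knows why.

Similarly, scrambling a simulated neural network's learned connections can wreck its performance, probably by destabilising activity too. An untrained network with matched excitation and inhibition can do nearly as well as the trained one. In each case, the more dramatic control breaks more than intended.

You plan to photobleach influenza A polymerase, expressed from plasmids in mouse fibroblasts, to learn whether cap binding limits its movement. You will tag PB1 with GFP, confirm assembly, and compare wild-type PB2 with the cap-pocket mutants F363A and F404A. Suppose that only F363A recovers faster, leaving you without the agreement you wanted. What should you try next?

When two ways of removing one function disagree, suspect extra damage in the one that changed. F363A would be your sickly bacterium or scrambled network, and believing it would overrate cap binding. In human 293T cells it assembles but loses most RNA polymerase II (Pol II) association, which probably contributes to a fourfold speed increase. F404A keeps that association and normal mobility.

Mouse cells need their own check, so isolate all three complexes through PB1 and compare endogenous serine-5-phosphorylated Pol II per complex. Then test whether F404A has lost anything at all, because laboratories differ on that. Measure cap binding directly, and cap-dependent transcription too, and interpret its normal recovery only if both are lost.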